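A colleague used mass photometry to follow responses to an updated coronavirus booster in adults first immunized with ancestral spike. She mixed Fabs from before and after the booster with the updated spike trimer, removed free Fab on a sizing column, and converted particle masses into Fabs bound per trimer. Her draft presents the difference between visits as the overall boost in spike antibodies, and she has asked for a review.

The draft measures only Fabs that stay on the updated spike through purification and dilution. Avidity lets a booster recall B cells whose individual Fabs bind too weakly for that, although they may hold firmly to ancestral spike. Repeat both visits on ancestral spike in separate tubes with matched timing, and report the change within each antigen. The earlier visit is essential for excluding existing immunity. Do not add the two changes, because many antibodies bind both proteins. Evidence for such hidden responses is limited, so check any ancestral-only gain by serum competition.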